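Whole-looking chromosomes in the first meiotic division might persuade you that an Arabidopsis mutant's DNA repair has been rescued. Yet fragments can appear in the second division, probably because broken pieces stay attached to their sister chromatids until then. Rescue must be scored after the sisters part.

Damage goes uncounted if we look before the demand that reveals it.

Exercise.

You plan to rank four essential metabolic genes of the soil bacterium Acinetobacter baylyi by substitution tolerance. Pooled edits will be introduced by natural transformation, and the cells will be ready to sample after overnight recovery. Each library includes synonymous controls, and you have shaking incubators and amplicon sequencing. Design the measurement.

Solution. This measurement could also be taken before failure becomes visible. A freshly detected variant corresponds to the unbroken-looking chromosome, and extended growth to the second division. In E. coli, defective variants remain after recovery, probably because enzymes have capacity in reserve, and each gene loses them on its own schedule. Suspect the same here: early counts would exaggerate tolerance unequally and could misorder the genes.

Unlike meiosis, a culture has no landmark stage, so determine the endpoint from data. Check synonymous coverage after recovery, expand overnight, and passage three cultures per library in exponential growth. Count generations by summing log2(final OD/starting OD). Start with 15, sampling every five, and plot the fraction of edits below ten reads. Extend if any curve is rising, then rank all four genes at the same generation on their plateaus.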